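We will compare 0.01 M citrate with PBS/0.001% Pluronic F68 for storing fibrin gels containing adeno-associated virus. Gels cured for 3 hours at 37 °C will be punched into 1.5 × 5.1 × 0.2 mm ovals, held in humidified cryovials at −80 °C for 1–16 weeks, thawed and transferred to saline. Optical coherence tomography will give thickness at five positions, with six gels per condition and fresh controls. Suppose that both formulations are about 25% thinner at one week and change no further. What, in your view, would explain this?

I notice first that the change is complete by the earliest time point and is the same in both solutions. That points me towards something every stored gel experiences once, and each is frozen once and thawed once. Fibrin is a sparse network that is mostly water. Growing ice crystals push its fibres together, and the compacted bundles need not separate on thawing, so some water drains away. Neither dilute citrate nor 0.001% Pluronic offers meaningful protection against that.

Could handling be responsible instead? A 0.2 mm gel is delicate, and stretching fibrin does expel water. But the fresh controls are also punched and moved into saline, so the extra handling of stored gels would have to remove a quarter of their thickness, consistently across gels, formulations and dates. I would expect accidental pulling to give variable, locally necked or elongated pieces, which five measurements per gel should reveal. It could add scatter, but it is a poor explanation for a reproducible 25% step.

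I also wonder about drying, since each oval holds only about 1.2 μL and the loss amounts to roughly 0.3 μL. However, the vials are closed and humidified, the vapour pressure of ice at −80 °C is tiny, and continuing sublimation should make sixteen weeks worse than one. Enzymatic breakdown would likewise be negligible at that temperature.

My reading is therefore a one-off compaction of the fibrin network, with water loss, caused by freezing and thawing, after which thickness is stable for at least sixteen weeks in either formulation. To confirm it, I would freeze some gels for just a few hours and thaw them, alongside unfrozen gels put through the same vial transfers. I expect only the frozen ones to show the full thinning. Whether any virus leaves with the expelled water would need its own measurement.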